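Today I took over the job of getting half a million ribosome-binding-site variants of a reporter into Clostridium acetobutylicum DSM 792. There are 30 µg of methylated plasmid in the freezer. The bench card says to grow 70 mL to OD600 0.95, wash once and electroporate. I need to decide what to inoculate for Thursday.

Following the card would probably give me only tens of thousands of clones. Early exponential cells may do orders of magnitude better, so I will stop growth at OD600 0.2–0.25 and use 350 mL to get enough of them. I will wash them twice in cold, oxygen-free sucrose-phosphate buffer, resuspend in 1.75 mL and add DMSO to 10%, in which they reportedly tolerate freezing. The evidence is slim and labs disagree, so I will first measure transformants per microgram with a spare replicating plasmid before thawing the library.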